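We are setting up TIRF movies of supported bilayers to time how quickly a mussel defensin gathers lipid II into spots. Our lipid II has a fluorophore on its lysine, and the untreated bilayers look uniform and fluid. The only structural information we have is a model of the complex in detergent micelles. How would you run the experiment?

Your movies will show only molecules carrying dye, and a lysine dye can suppress clustering by ligands that engage the pentapeptide. A micelle model cannot exclude such contact in membranes, so featureless movies could mislead you. Attach the fluorophore at the far end of the undecaprenyl tail instead, by copper-catalysed coupling of its alkyne to omega-azido lipid II. Leave the headgroup unmodified, and film with and without defensin. Then confirm assembly by atomic force microscopy on bilayers containing 1 mol% native lipid II, including controls that lack it.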